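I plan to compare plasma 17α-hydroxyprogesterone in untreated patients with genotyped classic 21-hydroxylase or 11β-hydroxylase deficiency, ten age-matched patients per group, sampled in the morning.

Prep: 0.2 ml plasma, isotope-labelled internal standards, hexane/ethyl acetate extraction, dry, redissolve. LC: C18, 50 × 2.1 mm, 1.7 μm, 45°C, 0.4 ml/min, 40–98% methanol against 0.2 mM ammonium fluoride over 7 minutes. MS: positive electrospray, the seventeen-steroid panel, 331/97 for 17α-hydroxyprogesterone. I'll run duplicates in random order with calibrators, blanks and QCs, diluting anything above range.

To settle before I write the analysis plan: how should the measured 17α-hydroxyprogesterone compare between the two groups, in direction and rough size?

Let's draw the pathway first. 17α-Hydroxyprogesterone is the direct substrate of 21-hydroxylase, so it accumulates massively when that enzyme fails. With an 11β-hydroxylase block, it can still move on to 11-deoxycortisol, so it rises much less.

Now we follow the sample. Hexane/ethyl acetate, drying and ammonium fluoride are all gentle on this steroid, and the labelled standard corrects for losses to tubes and changes in ionization. The extraction does bring along isomers that can give 331/97. The important one is 11-deoxycorticosterone, which rises in 11β-hydroxylase deficiency and could narrow our gap. However, a 1.7 μm C18 column with a methanol gradient normally resolves it, while the 11- and 16-hydroxyprogesterones elute earlier still. To erase the difference, it would have to co-elute and contribute around 100 ng/ml, whereas we expect a few to a few tens. Injecting the isomer standards once will confirm separation.

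The detector could also flatten the highest results through saturation, but our dilution step covers that.

So we should expect clearly higher values in 21-hydroxylase deficiency, by roughly tenfold, with about five- to thirtyfold plausible. Rough levels are 50–300 ng/ml against 3–20 ng/ml, both above the usual healthy level of under about 2 ng/ml. We should analyse log concentrations, report a geometric mean ratio, and expect to dilute many of the 21-hydroxylase samples.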